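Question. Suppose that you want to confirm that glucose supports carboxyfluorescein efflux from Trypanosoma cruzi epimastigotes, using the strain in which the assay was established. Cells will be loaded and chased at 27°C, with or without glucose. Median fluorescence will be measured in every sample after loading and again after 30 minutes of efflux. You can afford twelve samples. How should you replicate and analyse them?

Model answer. Starved cells might load differently, but each sample's starting measurement allows for that. Before allocating replicates, one should also ask whether a rate comparison at the growth temperature will give enough contrast. Contrast fails when the active sample finishes too close to the impaired one. Azide and probenecid suffer from this at 27°C, probably because control export is slower than at 37°C.

The comparison here, however, is between glucose and its absence. Glucose raises the efflux index twofold or more in this system at either temperature, so 27°C already provides ample separation.

All twelve samples can therefore go into replication at 27°C. Grow six independent cultures and split each into a pair, with and without glucose, handled side by side. Calculate each efflux index as the median after loading divided by the median after efflux. Compare the log indices within pairs, and report the fold change with its confidence interval, counting cultures as the replicates.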